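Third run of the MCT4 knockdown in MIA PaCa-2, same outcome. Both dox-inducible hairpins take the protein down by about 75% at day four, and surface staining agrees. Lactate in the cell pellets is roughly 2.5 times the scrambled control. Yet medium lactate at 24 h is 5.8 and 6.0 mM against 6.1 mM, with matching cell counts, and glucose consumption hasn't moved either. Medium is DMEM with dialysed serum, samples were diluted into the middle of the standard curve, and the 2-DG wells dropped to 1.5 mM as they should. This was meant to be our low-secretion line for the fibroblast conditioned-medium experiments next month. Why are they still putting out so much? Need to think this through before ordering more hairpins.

My best bet is that the cells have compensated by building a steeper gradient. A quarter of the MCT4, plus MCT1, can carry the same flux once intracellular lactate rises 2.5-fold. Unchanged glucose consumption says that rise isn't enough to slow glycolysis, and at steady state whatever they make has to leave. The pellet holds far too little to dent 6 mM in the medium. More hairpins of similar strength would probably give the same result.

What I need to know is which route is carrying it.

- MCT1 comes first, since MIA PaCa-2 relies heavily on it, so I may need to block both. I'll blot the existing lysates for it.
- Residual MCT4 could be sharing the load. Removing that would call for a CRISPR knockout.

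One plate should separate these. I'll run scrambled and both hairpins, all on dox, with vehicle, 100 nM AZD3965, a selective MCT4 inhibitor such as VB124 at about 10 µM, or both. After a wash, I'll sample fresh, well-buffered medium at 1, 2, 4 and 24 h, then take pellets and counts. If AZD3965 raises pellet lactate or cuts secretion mainly in the knockdowns, MCT1 is covering. If only MCT4 inhibition does so alone, it's the residual protein. If it takes both, either route suffices and a knockout alone won't do.

Even strong inhibition may only dent secretion until lactate builds up further. Some lines recover and others stay low, so I'll judge by the 4 to 24 h slope. If a drop lasts, I'll check intracellular pH with cSNARF1, since slight acidification slows glycolysis directly. If nothing drops, the rate of pH rise on rapidly washing out a 30 mM lactate load will show whether permeability really fell.

For next month, a validated knockout is tight, and inhibitors would carry over onto the fibroblasts. I'll start a pooled knockout if the plate shows a sustained drop, but plan around changing lactate in the conditioned medium itself. I can dialyse one batch against fresh DMEM with a 3.5 kDa membrane, split it, and add back 6 mM sodium L-lactate or equimolar NaCl at matched pH, keeping an undialysed arm for comparison. Dialysis removes other small metabolites too, so the add-back is what tests lactate specifically. The hairpin order can wait.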